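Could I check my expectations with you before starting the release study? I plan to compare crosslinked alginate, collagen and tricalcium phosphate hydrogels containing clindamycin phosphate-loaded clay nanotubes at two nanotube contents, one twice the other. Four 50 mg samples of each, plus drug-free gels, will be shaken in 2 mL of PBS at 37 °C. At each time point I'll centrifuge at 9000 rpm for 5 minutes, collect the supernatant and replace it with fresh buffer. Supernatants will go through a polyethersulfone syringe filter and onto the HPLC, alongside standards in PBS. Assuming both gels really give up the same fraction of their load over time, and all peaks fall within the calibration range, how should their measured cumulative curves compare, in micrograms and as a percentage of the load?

I start with what the detector sees. Assuming UV detection, clindamycin phosphate absorbs weakly and is read near 200–210 nm, where collagen fragments and filter extractables also absorb. Alginate crosslinked with calcium tends to loosen in PBS, so some matrix will reach the supernatant. Could that masquerade as drug? It would have to elute with the drug, and if no drug were released, the samples would look like the drug-free gels. Those blanks will therefore expose any such background. Stray nanotubes could carry unreleased drug, but centrifugation and filtration should remove nearly all of them.

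Next I wonder whether the filter hides drug, since the standards may not pass through it. A constant fractional loss would lower both curves equally and preserve their ratio. To distort the comparison, the membrane would have to take a fixed amount that was a sizeable share of each sample. That seems unlikely for a small, charged, very water-soluble molecule on low-binding polyethersulfone, especially at concentrations high enough to quantify by UV. Comparing a filtered and an unfiltered low standard would confirm this easily.

Could the drug disappear into another peak? Hydrolysis gives clindamycin, which elutes separately, but this is slow in clean PBS without phosphatase activity. It would also affect roughly the same fraction in both gels, so it could trim late recovery in a long study without separating the percentage curves.

I therefore expect the gel with twice the nanotube content to give about twice the cumulative micrograms at every time point, with the same curve shape, provided the nanotubes come from the same loaded batch and each 50 mg sample contains twice the drug. As percentages of their own loads, the two curves should overlap within experimental scatter. Since you replace the whole supernatant, simply sum concentration times collected volume across the time points.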